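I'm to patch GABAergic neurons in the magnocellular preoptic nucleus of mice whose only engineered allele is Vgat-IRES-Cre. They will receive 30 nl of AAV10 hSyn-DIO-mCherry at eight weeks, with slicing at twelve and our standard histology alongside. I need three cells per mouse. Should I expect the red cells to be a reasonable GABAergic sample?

Patchy coverage is the obvious worry, but three cells per mouse makes it unimportant. More relevant is that Cre leaves an indelible record, so fluorescence can reflect an identity long since abandoned. That is probably why Vgat reporter crosses can mark most cholinergic neurons here, even though ChAT crosses are usually as selective as virus.

For early Cre to leave that record, however, a reporter must already be in the cell. These mice have none until eight weeks. I therefore expect mainly GABAergic cells, with only a few percent of cholinergic neurons labeled. Specificity differs among labs, so I'll read our standard histology for ChAT and Vgat as usual. I'll keep the 30 nl injection, wait four weeks and patch away from the track.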